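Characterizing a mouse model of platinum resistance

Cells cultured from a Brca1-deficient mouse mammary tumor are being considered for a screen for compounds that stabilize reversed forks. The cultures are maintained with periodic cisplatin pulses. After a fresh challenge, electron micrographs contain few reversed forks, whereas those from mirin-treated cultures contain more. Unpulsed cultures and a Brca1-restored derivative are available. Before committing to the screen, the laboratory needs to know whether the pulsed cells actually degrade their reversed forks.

Establish degradation with an independent fiber assay before accepting the model. Give IdU for 20 minutes and CldU with cisplatin for 60 minutes, then measure the IdU segments of two-color fibers against unchallenged controls. Include unpulsed deficient cells, in which the challenge should cause shortening that mirin prevents.

The micrographs cannot replace this test. Earlier damage can favor PRIMPOL repriming over reversal, and mirin both reduces detectable gaps and may send repriming forks toward reversal. Cells that rarely form reversed forks could therefore show a convincing rescue.

Next, challenge pulsed and unpulsed Brca1-restored cells and count reversed forks without mirin. Replicate well, since any decline in these protected cells may be modest. In all samples, score gaps within daughter arms, ignoring those at the junction.

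Mirin-sensitive shortening in pulsed tumor cells supports their use in the screen. Full-length tracts, increased gaps and lower reversal in the pulsed derivative suggest that there are few reversed forks to stabilize. Fibers overlook short resection, however, and redirection is a hypothesis drawn from few lines. Check the explanation in mouse cells by testing whether PRIMPOL depletion brings degradation back.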